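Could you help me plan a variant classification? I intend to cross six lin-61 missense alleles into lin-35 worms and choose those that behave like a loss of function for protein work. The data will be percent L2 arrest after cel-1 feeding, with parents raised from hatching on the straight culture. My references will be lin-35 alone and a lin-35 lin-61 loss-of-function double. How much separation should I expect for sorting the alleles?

Expect almost none. That exposure arrests nearly all lin-35 progeny, so harmless and damaging alleles would look alike.

You can separate your references by changing the food and schedule together. Grow the strains on OP50 at 20°C. Match cel-1 and vector cultures by OD600 and seed two volumes of cel-1 to one of vector. Feed first-day gravid adults for 24 hours, move them to fresh mixture plates for a 4-hour lay, and take them off. Score the offspring, kept at 20°C, once their genotype's vector controls are adults.

Now expect around 5% arrest for lin-35 and around half for the reference double. The first figure may look like failed RNAi, but that gap is what lets you sort alleles, so don't tune lin-35 up to 50%. If the references fail to separate, run lin-35 on 100%, 67% and 25% cel-1 and vector, with identical timing, before choosing dilution steps.

Include both references and the lin-61 singles in each batch. Take forward the alleles whose doubles reproducibly exceed both corresponding singles.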